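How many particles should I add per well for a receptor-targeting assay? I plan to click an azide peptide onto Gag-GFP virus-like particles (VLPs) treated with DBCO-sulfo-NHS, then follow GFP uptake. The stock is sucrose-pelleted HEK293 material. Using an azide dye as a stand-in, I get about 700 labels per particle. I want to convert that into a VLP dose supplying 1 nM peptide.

You cannot use 700 yet. Co-pelleted extracellular vesicles can capture nearly all the label despite their shared origin, so your GFP readout could follow VLPs bearing hardly any peptide.

Get the vesicle fraction from tracking counts: f = 1 − green/total. Then dye-label vesicles from a matched mock transfection, at the same vesicle concentration and conditions, giving E labels each. Provided they resemble yours, base the dose on (700 − fE)/(1 − f) labels per VLP, confirming by two-colour imaging. If vesicles explain the signal, adding more stock won't fix targeting. Try displaying the peptide genetically.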